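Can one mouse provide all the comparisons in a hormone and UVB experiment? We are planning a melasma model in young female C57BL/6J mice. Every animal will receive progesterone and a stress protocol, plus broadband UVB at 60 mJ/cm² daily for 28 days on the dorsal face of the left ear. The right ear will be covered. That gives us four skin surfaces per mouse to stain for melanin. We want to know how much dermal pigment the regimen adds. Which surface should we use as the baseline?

Best answer: None of the four gives you an untreated value, so you need additional mice.

Under this regimen, dermal melanin goes up on the exposed face of the left ear and goes below unirradiated levels on its shaded face. Subtracting one from the other adds the fall to the rise and exaggerates the gain. The covered right ear fails too, because it darkens in mice given progesterone and stress, which act on the whole animal.

Here is how to set it up.

1. Enrol matched, unirradiated mice from the start, with the same depilation and anaesthesia. To measure the whole regimen, give them neither progesterone nor stress. If you also want the contribution of UVB itself, include an unirradiated group that receives both.

2. Collect the ears at the same endpoint, keep track of their orientation, and stain all groups together.

3. Measure stained area fraction in the dermis and epidermis separately on each face. Do not take a normal-looking shaded epidermis as reassurance, because it shows no detectable change even when the dermis falls.

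4. Compare the exposed face with the dorsal face of controls. That difference is the local increase you are after.

5. Compare the shaded face with the ventral face of controls. A lower dermal value in irradiated mice tells you that the within-ear calculation is inflated in your setup.

6. Sum the two faces for each layer and compare those sums between groups. A large gap between faces does not demonstrate that the dermis as a whole gained pigment.

The reason for the fall is unknown. Pigment might shift between faces, or thickening of the ear might dilute the stained fraction. You need the same controls in either case, so write the extra mice into the protocol now and keep the within-ear difference for describing asymmetry.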